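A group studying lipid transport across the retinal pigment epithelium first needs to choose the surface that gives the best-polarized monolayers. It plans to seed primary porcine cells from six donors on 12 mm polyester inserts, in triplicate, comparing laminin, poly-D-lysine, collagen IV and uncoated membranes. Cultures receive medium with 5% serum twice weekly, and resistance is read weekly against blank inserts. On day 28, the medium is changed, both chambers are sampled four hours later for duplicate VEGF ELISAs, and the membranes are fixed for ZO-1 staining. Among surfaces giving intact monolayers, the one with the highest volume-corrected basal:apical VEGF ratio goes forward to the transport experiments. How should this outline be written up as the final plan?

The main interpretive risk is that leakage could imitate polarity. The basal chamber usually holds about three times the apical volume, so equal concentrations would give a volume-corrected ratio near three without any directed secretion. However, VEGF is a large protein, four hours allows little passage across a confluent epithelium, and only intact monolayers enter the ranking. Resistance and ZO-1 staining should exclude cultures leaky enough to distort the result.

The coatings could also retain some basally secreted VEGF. That possibility matters because the coating is the variable under test. If laminin scored below bare polyester, could the group tell whether it had changed the cells or merely the recovery of their VEGF? Both would give a low basal reading, and both are compatible with good resistance and continuous ZO-1. Six donors would simply repeat any bias six times. Its size is unknown, but even a modest delay could matter in a four-hour collection, so polarity needs to be measured in the cells themselves.

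The membranes are already being fixed, which makes this practical. The final plan should reserve part of each for cross-sections stained for an established basolateral protein, such as bestrophin-1. Divide basolateral by apical fluorescence per unit area, average the triplicates within each donor, and take forward the surface with the highest index among those giving intact monolayers. Treat differences within donor scatter as a tie, settled by resistance and morphology. VEGF can still be recorded, but it should not overrule localization.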